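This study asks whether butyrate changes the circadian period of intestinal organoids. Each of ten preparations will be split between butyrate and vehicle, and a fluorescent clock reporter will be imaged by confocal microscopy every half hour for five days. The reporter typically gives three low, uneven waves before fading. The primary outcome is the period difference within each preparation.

Changes in wave shape shift timing landmarks unequally, so identical images could support significant lengthening or significant shortening. We will therefore estimate period five ways over one window of each detrended trace: by damped cosine fitting and by mean intervals between peaks, troughs, upward mean-crossings and downward mean-crossings.

Each estimator will receive its own paired permutation test with Bonferroni correction, and all five differences will be reported without averaging. Claiming a direction will require matching signs. An isolated effect will be tentative, and opposing significant effects will be reported as unresolved.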